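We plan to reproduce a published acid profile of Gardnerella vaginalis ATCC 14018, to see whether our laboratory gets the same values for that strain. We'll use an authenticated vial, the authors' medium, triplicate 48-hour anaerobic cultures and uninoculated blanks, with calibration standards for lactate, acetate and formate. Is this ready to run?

A metabolic profile from one old reference stock makes me pause, since such stocks can have private defects that get mistaken for the traits of a species. Yours secretes no detectable formate, probably because of a premature stop codon in its pyruvate formate-lyase gene, although UPII 315-A and other Gardnerella produce it. Anyone choosing a representative for the species would need to verify its pathways before considering type status.

That mistake requires the strain to be standing in for something else, however. You're comparing ATCC 14018 with ATCC 14018, so its quirks belong to the result you want to reproduce, and another isolate would defeat the purpose. Run it as written, and expect no formate above the blank.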